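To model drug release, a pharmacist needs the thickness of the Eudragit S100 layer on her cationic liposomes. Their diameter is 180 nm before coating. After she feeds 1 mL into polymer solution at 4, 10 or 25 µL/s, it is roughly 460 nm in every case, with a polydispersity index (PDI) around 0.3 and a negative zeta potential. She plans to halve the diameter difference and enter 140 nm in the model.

Remake the particles with a near-instant addition before calculating any thickness. The need for this follows from what the diameter contains.

For separate vesicles with core diameter d and shell thickness h, the coated diameter is D = d + 2h. Clustering adds a further contribution A, so (D − d)/2 actually equals h + A/2. Agreement among batches shows only that this sum is constant. It does not make A zero.

Why might A be large and constant? Feed duration is volume divided by rate, which gives her 250, 100 and 40 seconds. Each probably leaves time for the first vesicles to become negative and bind those still arriving positive. Delivering them together should let them all become mutually repulsive, reducing A.

Begin by remeasuring the bare vesicles' size, PDI and zeta potential. Then add 1 mL at 5 mM lipid to 1 mL of S100 at 2.5 mg/mL in 100 mM phosphate, pH 8, stirring at 1000 rpm for 30 minutes on ice. Prepare replicates using a slow feed, a four-second feed (250 µL/s) and a single rapid push. Keep whichever reliably minimizes size and PDI. Use zeta potential only to verify adsorption, since it hardly registers A.

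Should clusters survive, try harder stirring, less concentrated lipid or more highly charged vesicles. Also vary polymer alone in both directions. Scarcity promotes aggregation, but adding more is no guaranteed cure and may change h itself.

Finally, look for separate vesicles by electron microscopy, even if PDI is low. Only then use h = (D − d)/2 as an approximate hydrated thickness for that preparation. The benefit of speed has not been established across formulations, so her own comparison must show how much of the 140 nm was really coating.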